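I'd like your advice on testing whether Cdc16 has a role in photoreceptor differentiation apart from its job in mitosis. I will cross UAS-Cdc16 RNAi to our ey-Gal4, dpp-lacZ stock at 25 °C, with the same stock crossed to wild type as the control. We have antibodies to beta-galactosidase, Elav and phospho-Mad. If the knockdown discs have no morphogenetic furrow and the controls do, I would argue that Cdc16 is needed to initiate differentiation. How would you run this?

The dpp-lacZ in your driver stock is what catches my eye, because it would be in all the knockdown discs you score. With ey-Gal4-driven Cdc16 RNAi alone, the furrow forms but progresses poorly. With dpp-lacZ as well, it fails to form. Reporter-only discs still make a furrow, so your control would look reassuring while a progression defect passed for an initiation block. This is known for one reporter line with one RNAi line and driver, so check your particular stocks as follows.

1. Obtain the driver without the reporter, and arrange a cross in which dpp-lacZ segregates. Use larval markers to identify knockdown siblings with and without it. Include controls of both kinds that lack the RNAi.

2. Raise them all at one temperature. Your 25 °C is suitable provided the reporter-free defect is partial there, since it needs room to get worse.

3. Dissect stage-matched third-instar larvae and stain for Elav and phospho-Mad.

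4. Classify the reporter-free knockdown first, as your argument rests on it. A furrow and Elav-positive photoreceptors at the posterior midline show that initiation occurred, even if differentiation spread little farther.

5. Compare the two knockdown groups for furrow presence and the Elav-positive fraction of the eye field. If they differ consistently, the reporter or something inherited with it is modifying the phenotype.

6. Read Dpp activity from phospho-Mad in the reporter-free discs. Don't treat an ordinary amount of lacZ signal as reassurance about the carriers. The knockdown does not detectably change its total intensity or area, in agreement with phospho-Mad. It is the morphology that misleads.

Whether the differentiation defect is separable from mitosis will take its own experiments, and these need the right phenotype to start from. Build them around the defect in reporter-free animals, and drop the initiation claim if only the carriers lack a furrow.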